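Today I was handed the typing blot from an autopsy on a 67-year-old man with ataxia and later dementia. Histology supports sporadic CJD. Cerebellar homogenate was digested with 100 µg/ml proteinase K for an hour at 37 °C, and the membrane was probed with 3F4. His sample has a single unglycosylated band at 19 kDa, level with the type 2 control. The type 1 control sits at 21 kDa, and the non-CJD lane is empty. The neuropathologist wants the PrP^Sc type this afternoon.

Is there any reason not to take this band at face value? The case I know of involves 1E4 after a mild digest, around 5–10 µg/ml. Under those conditions, type 1 or largely protease-sensitive abnormal PrP can show up at 19 kDa and pass for type 2. With a blot like that, I would have to leave the type open and find out what survives more enzyme.

This sample had 100 µg/ml and was detected with 3F4. That is conventional typing after stringent digestion, for which the artifact has not been shown. I am already looking at the resistant core. The controls agree, since normal PrP has been cleared and the two reference types have separated as they should. There is also no accompanying 21 kDa band to make me suspect a mixture in this piece of tissue.

I have no reason to spend more tissue or delay the answer. I am sending: "Cerebellum: PrP^Sc type 2. Unglycosylated fragment 19 kDa, antibody 3F4, proteinase K 100 µg/ml, one hour, 37 °C."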